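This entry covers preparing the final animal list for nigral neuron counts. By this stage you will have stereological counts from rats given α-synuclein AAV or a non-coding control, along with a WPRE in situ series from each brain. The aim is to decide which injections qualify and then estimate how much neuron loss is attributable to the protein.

1. Record beforehand that controls should show fainter, speckled labeling, while α-synuclein RNA fills cells. This can hold despite a higher control dose and substantial α-synuclein toxicity, probably because cells handle non-coding RNA differently.
2. Choose a detection threshold that picks up single specks, using uninjected tissue as the blank. Otherwise, good control injections may read as misses.
3. Qualify rats by coverage, which is the nigral area enclosed by an outline around labeled cells divided by total nigral area across the series. A common intensity cutoff would selectively discard controls.
4. Compare neuron counts without dividing by WPRE density, since that adjustment would distort the effect of the protein.
5. Support any claim of equal delivery with droplet digital PCR titers and tissue vector DNA sampled before degeneration. Neither depends on RNA handling.

These rules rest on limited evidence and have not been formally validated. Examine pilot sections with a nuclear counterstain to confirm the pattern for each new vector pair.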